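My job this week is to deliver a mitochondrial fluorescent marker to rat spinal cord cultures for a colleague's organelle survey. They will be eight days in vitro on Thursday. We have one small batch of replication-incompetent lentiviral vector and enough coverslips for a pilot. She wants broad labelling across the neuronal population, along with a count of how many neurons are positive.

Ordinarily I would use vector by itself to spare the cells Polybrene. The trouble is that developing neurons accumulate hyaluronan around them, which seems to screen out some vector and leave perfectly receptive cells dark.

So on Thursday I will freshly dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL. For 5 µL of vector, I will retain 315 µL of conditioned medium, add 160 µL of warmed solution, and put the vector straight in. The essential things are keeping to that final 30 U/mL and leaving the mixture in place for two days or longer. Much stronger enzyme becomes toxic.

I cannot assume spinal neurons respond like cortical ones, where the evidence is already slim. The pilot therefore gets enzyme-free and 10 U/mL coverslips too. I will read the labelled share of NeuN-positive cells after a week, and check survival by propidium iodide and Hoechst at three and seven days. If digestion changes neurite or mitochondrial shape, we will use less or none. Whichever dose we choose goes on every survey group.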